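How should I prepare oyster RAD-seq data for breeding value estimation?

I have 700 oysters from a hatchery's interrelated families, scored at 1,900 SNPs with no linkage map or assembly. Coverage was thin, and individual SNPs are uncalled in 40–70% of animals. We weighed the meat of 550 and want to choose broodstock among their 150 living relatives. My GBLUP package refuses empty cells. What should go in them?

Most people would mask some calls, see which imputer recovers them, and fall back on column means if every median R² sits near zero. That can cost selection accuracy. GBLUP draws on resemblance across all SNPs, so estimates too weak to trust singly may still be useful together, whereas means drag every oyster toward the population center. Sparse tables like yours give the poorest recovery and often the largest benefit over means.

Let meat weight decide. Make a mean-filled table and a random forest table, run both through GBLUP with identical repeated splits, and choose the higher correlation with held-out weights. Look within any distinct stocks as well.

For the forest version, use all 700 animals, every SNP and no weights. Initialize with means, then visit SNPs from fullest to emptiest, training 100 regression trees on observed calls with the other SNPs as predictors. Fill gaps with fractional predictions. Repeat up to ten times, stopping and reverting one round if sum((new − old)²)/sum(new²) increases.

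This advice rests on crops with mostly random gaps. Restriction-site dropout is nonrandom, so your comparison may show no gain.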